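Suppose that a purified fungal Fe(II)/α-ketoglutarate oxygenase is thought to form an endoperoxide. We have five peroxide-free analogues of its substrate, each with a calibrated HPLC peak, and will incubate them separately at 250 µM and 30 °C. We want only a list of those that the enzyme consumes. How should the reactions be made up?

A fragile product will form here in a reactive mixture, and such mixtures can alter a molecule before anyone identifies it. With these enzymes, the customary iron supplement can replace an endoperoxide with an isomer of equal mass, probably because unbound Fe(II) breaks the O–O bond.

That misleads only someone who is examining the product. Our measurement is the starting material, and a molecule that has been consumed counts the same whether or not it later rearranges.

Use the standard mixture, therefore: 50 mM Tris-HCl at pH 7.5, 10 µM enzyme, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄. After 2.5 hours, compare each analogue's peak with its ordinary no-enzyme control, and list those that have fallen.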